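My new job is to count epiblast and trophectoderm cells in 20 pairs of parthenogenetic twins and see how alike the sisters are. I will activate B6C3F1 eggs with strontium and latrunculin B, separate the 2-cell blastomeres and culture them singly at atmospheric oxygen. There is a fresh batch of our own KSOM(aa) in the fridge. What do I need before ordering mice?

I need a yield measured on split parthenotes themselves. They make blastocysts erratically in home-made KSOM(aa), and the reason is unknown. Intact parthenotes and split fertilized embryos grow well in it, so neither can vouch for our bottle.

I'll buy a single-step human IVF medium, say Global, and divide one activation's pairs between that and ours, with sisters in matching medium and intact parthenotes alongside. I'll tally two, one or no blastocysts per pair. Ours stays only if it does as well. Then I'll order from my complete-pair yield, adding activation, splitting and imaging losses.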